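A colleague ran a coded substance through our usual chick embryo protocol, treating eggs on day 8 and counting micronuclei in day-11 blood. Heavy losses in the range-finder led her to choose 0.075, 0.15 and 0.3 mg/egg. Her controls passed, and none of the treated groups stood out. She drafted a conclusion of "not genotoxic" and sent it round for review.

The bench work is sound, but the conclusion is premature. When lethality stops dosing short of 1 mg/egg, a genotoxin may never reach the level that produces micronuclei. She should retest with one application on day 9, keeping the day-11 harvest. Above all, she should redo the range-finder, going above 3 mg/egg if it dissolves, and treat up to the new limit. Tolerance may double or even rise tenfold, although experience is sparse and her viability figures must confirm it. Three daily applications are no substitute, having no established detection benefit.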